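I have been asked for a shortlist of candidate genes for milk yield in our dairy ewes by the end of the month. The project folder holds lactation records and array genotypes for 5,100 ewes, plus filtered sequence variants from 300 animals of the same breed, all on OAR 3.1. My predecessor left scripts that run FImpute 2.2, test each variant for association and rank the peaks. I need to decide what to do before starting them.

My ranking depends on the imputation beneath each peak. The scripts take every filtered variant, including places where variants are packed tightly and the array has almost nothing. Such a place could cost me a whole chromosome or quietly distort the shortlist.

So I will begin with counts of variants and array markers per megabase, noting marker shortages and variant excesses against chromosome medians. I will strip 70–74 Mb of chromosome 10 from reference, targets and map, then rebuild the indices. That crash is not widely documented, so I will see whether my counts show the same imbalance. Any other chromosome that aborts loses its worst noted block before I retry.

Other suspect stretches stay in with a warning, including chromosome 20 around 25–28 Mb.

Next I need local accuracy. I will withhold the sequenced animals in five folds, impute them from array sites alone and average the correlations with their true genotypes per megabase. Peaks in windows below roughly 0.7 go on a separate, doubtful list. My report must call removed intervals untested, since they could still contain a milk yield gene.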